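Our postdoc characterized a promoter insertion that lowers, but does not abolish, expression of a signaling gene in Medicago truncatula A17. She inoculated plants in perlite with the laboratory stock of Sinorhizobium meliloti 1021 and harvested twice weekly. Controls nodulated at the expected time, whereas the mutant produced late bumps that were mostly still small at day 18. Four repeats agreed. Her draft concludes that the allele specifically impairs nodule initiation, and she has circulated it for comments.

The repeats establish a delay with 1021, but they cannot establish that the allele specifically impairs initiation. All four used a partner that performs poorly on A17. With reduced gene function, that can inflate an early defect and mask later ones, even beside normal controls.

The most useful revision is to inoculate both genotypes in parallel with equal densities of 1021 and the highly compatible S. medicae WSM419. She should examine GUS-marked infections at about day 3 and record primordia, white nodules and pink nodules at about days 4, 10 and 18. She should then test whether the mutant's shortfall against its own control differs between inocula. Acetylene reduction at three weeks, sections of pink WSM419 nodules at four, and shoot dry weight at eight will cover later functions.

Shared defects can be credited to the allele under these conditions, and those that shift should be called strain-dependent. How often they shift is poorly known. Without that experiment, the draft should say "initiation was delayed with 1021, a suboptimal partner for A17" and leave the general stage open.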